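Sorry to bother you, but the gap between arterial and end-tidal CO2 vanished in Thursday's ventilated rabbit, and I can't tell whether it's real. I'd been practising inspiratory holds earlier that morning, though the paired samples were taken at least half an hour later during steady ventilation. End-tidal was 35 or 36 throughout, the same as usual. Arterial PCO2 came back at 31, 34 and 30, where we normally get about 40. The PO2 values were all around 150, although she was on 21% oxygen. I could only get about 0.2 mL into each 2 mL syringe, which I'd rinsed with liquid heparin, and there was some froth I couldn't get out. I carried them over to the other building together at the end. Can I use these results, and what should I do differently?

The vanished gap is almost certainly a sampling artefact, so I wouldn't use these gases. On 21% oxygen at those CO2 values, arterial PO2 can't be much above 115 mm Hg, and 150 is essentially room air. The froth let oxygen in and CO2 out, helped by the wait. Liquid heparin lowered PCO2 further, because what stays in a 2 mL syringe's hub is a large fraction of a 0.2 mL sample. The earlier holds wouldn't matter half an hour later.

You can keep the end-tidal readings, but the gases can't be reliably corrected, and pH, bicarbonate and electrolytes from those syringes are suspect too.

Next time, use dry balanced heparin in a 1 mL syringe filled to its stated minimum, or a heparinised blood gas capillary if you can only get 0.2 mL. A catheter in the central ear artery makes collection easier, especially with the ear warmed. Clear the line of flush, draw gently, expel bubbles immediately, then cap and mix. Redraw any frothy sample.

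Note end-tidal during each draw and analyse within 10 to 15 minutes, ideally with someone carrying each sample over. If you must batch them, use sealed glass in iced water for up to about an hour. A PO2 of roughly 80 to 100 and PCO2 near your usual 40 will suggest you've fixed it.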